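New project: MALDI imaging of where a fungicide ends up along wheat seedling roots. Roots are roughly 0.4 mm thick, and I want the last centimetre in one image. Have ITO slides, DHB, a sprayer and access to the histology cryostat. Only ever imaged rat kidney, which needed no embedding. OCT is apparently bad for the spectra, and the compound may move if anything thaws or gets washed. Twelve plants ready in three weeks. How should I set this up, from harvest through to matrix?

I'd embed in 2% carboxymethylcellulose (CMC) and cut lengthwise, practising on spare seedlings now.

- Freeze a CMC base on the chuck and section it flat, then lock the head angle and mark the chuck's rotation. This keeps the root in the cutting plane, as about 2° of tilt loses the full centimetre.
- Rinse briefly, blot and cut the last centimetre. Lay it flat on the base, cover with ice-cold CMC and freeze immediately in dry ice-cooled isopentane. Store on the chuck at −80 °C.
- Reseat at the mark and cut 15 to 20 µm sections at −20 °C. Only a few will be central.
- Collect on cryofilm and attach it to ITO with double-sided conductive tape. Thaw-mounting is simpler but risks movement.
- Transfer cold, freeze-dry and skip washes.
- Spray DHB (20 mg/mL, 70% methanol) in light, fast-drying passes, or sublime it if the compound spreads.

First, spot fungicide on untreated root sections to confirm it ionises with DHB, and try CHCA if not. Check a treated spare for leakage into the CMC.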